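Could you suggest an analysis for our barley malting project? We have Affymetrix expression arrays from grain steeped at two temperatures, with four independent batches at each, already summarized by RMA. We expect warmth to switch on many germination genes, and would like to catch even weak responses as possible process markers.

Inspect an M-versus-A plot (log2 group difference against average) before testing. With lopsided induction, RMA can leave intensity-dependent skew that supplies most of your weak markers.

If the cloud tilts or curves, remove controls and rank genes within arrays. Prune those with the highest rank variance across all eight, re-ranking between four equal cuts, until 5,000 remain. Using only these, fit each array's x − r against (x + r)/2 by lowess (span 0.25), where x is expression and r the gene's interquartile mean. Subtract the interpolated curve from every gene, verify flattening, then test.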